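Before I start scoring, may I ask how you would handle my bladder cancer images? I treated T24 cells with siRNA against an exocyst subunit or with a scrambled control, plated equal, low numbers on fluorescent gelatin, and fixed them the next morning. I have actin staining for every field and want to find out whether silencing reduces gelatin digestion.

Score two regions separately, using an actin mask. Divide spots under cells by the number of degrading cells, and divide spots outside by the cell-free area. Protease secreted on vesicles can digest distant gelatin, and that activity may change much more than digestion underneath. Under-cell scoring would miss it, and pooling would dilute it.

Then track both groups live on the same gelatin, since outside spots could be footprints. If the group with more is no faster, extra migration is an unlikely explanation. Confirm protease in pelleted vesicles before concluding that secretion is responsible.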